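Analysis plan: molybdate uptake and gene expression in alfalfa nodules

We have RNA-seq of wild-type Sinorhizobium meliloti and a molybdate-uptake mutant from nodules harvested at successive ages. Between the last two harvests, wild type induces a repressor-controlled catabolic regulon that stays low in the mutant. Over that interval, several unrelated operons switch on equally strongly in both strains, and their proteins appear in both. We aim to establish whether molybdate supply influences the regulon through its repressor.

Such profiles arise when a nutrient affects a particular pathway or the local environment, or when a starved mutant loses the ability to induce genes generally. That last possibility would call for inducing an unrelated reporter in the host, early and at harvest, whatever the ribosomal transcripts showed. Our mutant makes new transcripts and proteins normally during the relevant interval, so we will proceed with a standard regulatory analysis.

We will model counts by strain, harvest and their interaction, using independent plants as replicates and a false discovery rate of 5%. The interaction will identify genes whose induction differs.

We will then delete the repressor in each background and quantify a target transcript in culture and nodules. Loss of the strain difference will support a role for the repressor. Derepression in culture with continued low expression in double-mutant nodules will direct us to other regulators or local conditions. Molybdate supplementation and transporter complementation will separately test dependence on nutrient supply, without being taken as proof of direct sensing.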